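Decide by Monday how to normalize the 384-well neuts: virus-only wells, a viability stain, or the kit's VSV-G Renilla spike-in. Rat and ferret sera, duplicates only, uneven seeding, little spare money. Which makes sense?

Use virus-only wells on every plate. They cost almost nothing and give you the standard reference, which you would need with either of the other options anyway. They won't correct uneven seeding, so put your effort into fixing that directly.

The VSV-G Renilla spike-in can correct for cell number, but ferret sera can neutralize VSV-G lentiviral particles nonspecifically, even after heating and RDE treatment. Dividing by that reduced signal makes neutralization look weaker. Rat sera would need their own check. It also needs a second substrate. A viability stain flags toxicity and missed wells, but reporter signal doesn't reliably scale with cell number, so it makes a poor denominator.

I'd set it up like this:

- Spread 16 to 24 virus-only wells and at least eight cell-only wells across each plate. Subtract background and divide by the virus-only median.
- Seed a strained, single-cell suspension, starting around 5,000 to 8,000 cells per well for 293T derivatives. Remix the reservoir often and rest plates for 20 to 30 minutes at room temperature before incubating.
- Fill the outer two rows and columns with medium, and place duplicates apart.
- Heat inactivate sera at 56°C for 30 minutes, after RDE treatment if this is influenza. Include a positive reference and a pre-immune dilution series for each species.
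- Fit one curve through both replicates, and repeat samples whose individual titers differ more than threefold.

Before Monday, if you have time, run one plate that is mostly virus-only wells, with a few pre-bleeds and immune sera from each species and the spike-in if you already own it. A virus-only CV below about 20%, with flat pre-bleed curves against your target, means you can go ahead. If pre-bleeds shift the target signal, normalize to the species pool at each matching dilution.

The spike-in is worth adopting only if Renilla stays flat across serum dilutions in both species and the ratio clearly lowers your CV. If ferret sera inhibit it, RdPro, a modified RD114 envelope, is the replacement to test when money allows. If neither approach controls the scatter, move to 96-well plates, which may cost less than the repeats.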